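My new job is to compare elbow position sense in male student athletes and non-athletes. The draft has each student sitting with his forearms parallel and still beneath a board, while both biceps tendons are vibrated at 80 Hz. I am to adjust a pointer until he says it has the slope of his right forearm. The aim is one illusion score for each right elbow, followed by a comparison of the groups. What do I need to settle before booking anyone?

Each score arises because biceps vibration makes the elbow feel straighter than it is, and the pointer records that feeling. But with both forearms hidden and aligned, the feeling depends on the left arm too. Vibrating it as well shrinks the right arm's illusion by roughly a fifth, some 2–3°. With this draft, I couldn't attribute a group difference to the right elbow alone.

So I'll rotate the left forearm outward until it is square to the right one, without raising or lowering it. I'll take a pointer setting before vibration and another after 30 seconds of it, score the change towards extension, and compare group means.

Can I count on that? For removing most of the left arm's influence, yes, since young men judging a still right arm during prolonged biceps vibration are exactly where this is known. I can't promise that none remains. Nor am I silencing the left arm, which has about the same illusion in either posture when vibrated alone. I'll build the sideways rest and put every student's left arm on it, athlete or not.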